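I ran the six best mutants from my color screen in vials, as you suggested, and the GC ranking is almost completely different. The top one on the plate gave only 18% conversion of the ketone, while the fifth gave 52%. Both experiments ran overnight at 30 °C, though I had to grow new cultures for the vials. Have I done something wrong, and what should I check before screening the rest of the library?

You probably haven't done anything wrong. An overnight color screen is good at finding active mutants but often ranks them poorly, and regrowing adds variation. I'd consider these causes, in order:

- The color may have stopped tracking conversion. It can saturate or precipitate overnight, so read earlier or dilute the lysate. It also usually reports donor consumption, so run each mutant without ketone to measure background.
- The new cultures may contain different amounts of enzyme. Match cell densities and compare the soluble fractions on a gel.
- The reaction conditions may differ. Changing the donor, ketone loading or cosolvent can reorder mutants, so match these where possible.
- The GC workup may be biased. Amines extract poorly unless you bring the pH above about 11, and volatile ketones can evaporate. Use an internal standard and check the mass balance.

The quickest test is to grow all six and the parent in triplicate, then split each lysate between plate and vial, sampling at about two hours and overnight. Run GC on the plate wells too. If color and GC disagree within a well, blame the readout. If plate and vial GC disagree, it's the conditions. If everything now agrees, it was probably the cultures.

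If the readout is at fault and your donor is 2-(4-nitrophenyl)ethan-1-amine, try sealing the plate with clear adhesive film and shaking it upside down throughout the reaction, so the red precipitate collects on the film as a transparent layer. Read upright through that same film at 440 nm, staying below about 1 mM product and checking linearity with standards in your lysate.

For the remaining library, include parent controls on every plate, keep a generous cutoff, and let GC decide the final ranking.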